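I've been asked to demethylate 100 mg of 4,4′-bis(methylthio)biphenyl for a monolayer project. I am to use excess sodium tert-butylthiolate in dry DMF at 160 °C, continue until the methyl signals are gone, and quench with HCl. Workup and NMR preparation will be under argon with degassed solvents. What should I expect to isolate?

Disulfide formation is the obvious worry, but air is excluded throughout, so I can put that aside.

What gives me pause is using so much heat and reagent for a single cleavage. Forcing steps can alter other susceptible groups and deliver something that passes for the target. Indeed, this recipe can turn a 2,2′-bis(methylthio)biaryl mainly into a dibenzothiophene, one sulfur short. With that isomer I would count sulfurs by mass before considering oxidation state, and watch for a strongly deshielded bay proton.

But that closure needs a sulfur next to the bond joining the rings, where it can bridge them. Mine are at 4 and 4′, at opposite ends of a rigid molecule. Neither can reach the other ring.

So I expect biphenyl-4,4′-dithiol. I'll run the procedure as written and characterize it in the ordinary way, looking for loss of the SMe singlet, two aromatic doublets and an SH signal integrating for two protons.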